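A sequence can be missing from a result simply because the procedure recovers it badly. Consider a bacterial genome assembled from short unpaired reads. Many transfer RNA genes sit in repeats too long for a read to span, and those regions drop out. The draft looks almost complete, and more of the same reads will not repair it. In general, the good quality of what was recovered does not vouch for what was not.

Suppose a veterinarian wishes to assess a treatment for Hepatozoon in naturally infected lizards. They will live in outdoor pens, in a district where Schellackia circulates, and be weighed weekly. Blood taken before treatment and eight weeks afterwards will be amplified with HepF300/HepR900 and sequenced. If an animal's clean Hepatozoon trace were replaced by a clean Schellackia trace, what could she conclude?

The later trace resembles the handsome draft genome, and Hepatozoon may be the omitted portion. The mechanism differs, since templates here compete during copying, and so the remedy is different primers instead of longer reads. A newly acquired parasite could displace the old signal and make a useless treatment look curative.

HepF300/HepR900 are known to favour eimeriorinids such as Schellackia over their intended target when both are present. She can conclude only that Schellackia is there, with Hepatozoon status unknown. She should test the later extract by hemogregarine-specific HEMO PCR or melt-curve qPCR. Gamonts on a smear would show continuing infection, whereas "not detected" requires a negative independent molecular result.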